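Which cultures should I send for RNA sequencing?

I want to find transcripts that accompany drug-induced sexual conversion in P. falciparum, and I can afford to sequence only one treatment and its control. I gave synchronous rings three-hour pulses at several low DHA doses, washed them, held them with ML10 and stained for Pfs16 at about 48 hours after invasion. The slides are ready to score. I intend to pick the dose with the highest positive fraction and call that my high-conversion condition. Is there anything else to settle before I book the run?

Best answer: First establish that any of those doses yields extra gametocytes. When rings receive DHA, the Pfs16-positive fraction can climb in that same cycle with no detectable increase in sexual development. The drug may simply turn on some gametocyte genes, so you could sequence a drug response and mistake it for a conversion signature. Vehicle and antibody controls cannot rule this out. Scoring only cells with one nucleus may fail too, since stalled asexual parasites can pass that test.

Repeat the pulses and choose your condition this way.

1. Treat on day 0, wash, and add N-acetylglucosamine to stop asexual multiplication. Heparin should also work.
2. Measure survival in parallel unblocked cultures. Keep only doses that most parasites survive, because heavy killing makes rates unreliable.
3. Record each arm's total parasitaemia on day 1, before schizonts rupture.
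4. On day 4, roughly 96 hours after invasion, count gametocytes per red cell on Giemsa smears. This is the deciding count, so accept clear D-shaped or elongated forms and reject doubtful round ones.
5. Compute percentage conversion as 100 × day-4 gametocytaemia / day-1 parasitaemia. Report gametocytaemia as well, since a smaller denominator alone raises the rate.
6. Stain ML10-held aliquots of these same cultures at about 48 hours, and list Pfs16 positivity separately.
7. Smear treated and control cultures again later to catch delayed gametocytes. If available, an early reporter such as gexp02 helps distinguish conversion from subsequent death.
8. Compare treated-to-control ratios across readouts. Label a dose high-conversion only if morphology or the independent reporter supports it.

Evidence for this mismatch is thin, and its cause and usual size are unknown, so step 8 is your own check. If only Pfs16 rises, your samples show increased marker positivity without demonstrated conversion. Other stages and the following cycle would remain open questions.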